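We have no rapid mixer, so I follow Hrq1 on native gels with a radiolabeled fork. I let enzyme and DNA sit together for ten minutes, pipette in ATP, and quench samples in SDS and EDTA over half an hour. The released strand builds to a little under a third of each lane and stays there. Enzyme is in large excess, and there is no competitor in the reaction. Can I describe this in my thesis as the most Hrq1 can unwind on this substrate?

You need one more time course first. Hrq1 can unwind about twice as much when it encounters ATP ahead of DNA, and your ten-minute binding step sets up the less favorable sequence, whatever the readout.

Prepare two tubes. Treat one as usual. In the second, let Hrq1 sit with ATP and magnesium for the same ten minutes, then pipette in the fork at time zero. Make the temperature and final composition identical; 2 mM ATP with 10 mm magnesium is a reasonable choice. Check that basal kcat × enzyme concentration during the wait × 600 seconds is small beside the ATP supplied.

Quench at matching times and run both series beside unreacted and boiled fork. Include ATPase-dead protein handled both ways. Calculate released strand/(released strand + intact fork), correct for background, and compare where the curves flatten.

The evidence comes from fluorescence work and the mechanism is unresolved, so let your gels establish the size of any difference. Present both values as yields under stated conditions, since reannealing could still cap either.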